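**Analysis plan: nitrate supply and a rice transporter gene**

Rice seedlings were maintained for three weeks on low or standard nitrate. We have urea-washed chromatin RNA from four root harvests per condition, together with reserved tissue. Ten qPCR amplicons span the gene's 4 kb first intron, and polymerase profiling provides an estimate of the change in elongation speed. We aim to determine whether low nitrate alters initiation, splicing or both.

Slowly degraded lariats may persist on chromatin, flattening its profile and disguising faster splicing as reduced initiation. We will therefore also tile total RNA, examining the calibrated control first. If it declines 5' to 3', a rising low/standard total RNA ratio suggests slower splicing; if it climbs, faster splicing.

We will jointly fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L, initiation F, elongation speed v, processing rate ks and lariat degradation speed kd. Retention f will equal 1 for total RNA and take one fitted value for chromatin.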